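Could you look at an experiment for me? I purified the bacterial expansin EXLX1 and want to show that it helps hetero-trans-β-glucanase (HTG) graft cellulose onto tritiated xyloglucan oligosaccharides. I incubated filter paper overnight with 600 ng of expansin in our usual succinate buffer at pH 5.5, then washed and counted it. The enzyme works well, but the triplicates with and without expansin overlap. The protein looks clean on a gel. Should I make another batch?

Your buffer sits at HTG's optimum, where even good expansin gives little or no stimulation. Keep the batch and test it against buffer alone at pH 4.5, 5.5, 6 and 6.8. Subtract inactive-HTG blanks, divide counts with expansin by counts without, and adopt the pH with the largest reproducible ratio and counts well above background. Expect 4.5 to win and 6–6.8 to be intermediate, although the evidence is limited. Include 0.33 mg/ml bovine serum albumin throughout. Real stimulation survives it, whereas without it any protein might help by keeping HTG from sticking to the paper.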